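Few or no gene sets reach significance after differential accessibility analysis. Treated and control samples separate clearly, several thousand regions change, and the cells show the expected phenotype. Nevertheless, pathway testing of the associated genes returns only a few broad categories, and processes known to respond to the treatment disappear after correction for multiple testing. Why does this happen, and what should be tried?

The likeliest cause is the conversion of regions to genes. Several thousand regions can map to a large share of all genes, which dilutes the signal and makes a gene with ten changing peaks count the same as a gene with one. Try these in order:

1. Test the regions directly with rGREAT, using all tested peaks as background. Run opening and closing regions separately, because pooling mixes different programmes.
2. Sharpen the input. Use the top 500 to 2,000 regions per direction, and compare promoter peaks (within 5 kb of a TSS) with distal ones. If only promoters work, distal assignment may be the weak point, and enhancer links may help. For human data, links pooled across cell types usually suffice. Give every unlinked peak its nearest gene, because link catalogues are incomplete and dropping those peaks loses real signal. Poly-Enrich can test this combined map while adjusting for each gene's assigned length.
3. Reduce the testing burden. Use the 50 Hallmark sets, or restrict GO or Reactome to sets of about 15 to 500 genes.
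4. Check whether the annotation captures the response, using a published expression signature for the treatment.

That signature is also the quickest diagnostic. If it is enriched, the generic gene sets were the problem. If not, inspect a few known targets in a browser to see whether nearby peaks change and are assigned correctly.

Should pathways remain weak, run motif enrichment with HOMER, which needs no gene assignment, or add RNA-seq, since many accessibility changes leave expression unaltered.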